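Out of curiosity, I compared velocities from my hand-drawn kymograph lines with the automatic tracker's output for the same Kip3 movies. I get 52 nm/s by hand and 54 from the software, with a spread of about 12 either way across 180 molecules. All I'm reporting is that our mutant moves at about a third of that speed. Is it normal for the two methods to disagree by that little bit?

Yes, that's normal, and agreement within 4% is good. Hand-drawn lines and trackers treat pauses and run endpoints slightly differently, and they rarely pick exactly the same molecules, so a small offset is expected.

With a spread of 12 nm/s across 180 molecules, each mean has a standard error of about 0.9 nm/s. The 2 nm/s gap could therefore be a slight systematic difference, but it's negligible beside a drop to around 18 nm/s.

Use the same method for wild type and mutant, and say which in the methods. If you choose the tracker, check that its minimum speed or displacement filter isn't discarding the slowest mutant runs, then go ahead and report the result.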